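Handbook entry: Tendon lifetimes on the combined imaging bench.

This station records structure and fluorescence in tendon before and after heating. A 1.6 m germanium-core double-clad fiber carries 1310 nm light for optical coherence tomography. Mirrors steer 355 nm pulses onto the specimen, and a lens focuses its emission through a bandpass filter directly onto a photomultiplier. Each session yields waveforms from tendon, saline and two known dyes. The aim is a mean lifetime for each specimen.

Trimming the start of these waveforms as fiber background would discard real tendon emission and make lifetimes too long. That background arises when 355 nm light is launched into the cladding of a germanium-core fiber that also returns the emission. The launch end then produces an early burst, and a time gate can select the sample pulse arriving one round trip later. On this bench, the fiber carries only the infrared imaging light. Excitation and fluorescence travel through air, so the ordinary analysis applies.

1. Inspect the saline trace. It should be flat, since any fluorescence from the dish or optics would also enter the specimen's result.

2. Check that the brightest waveform is within the detector's linear range. A flattened peak distorts the average arrival time.

3. Subtract the constant level recorded before the laser fires. An offset left in place pulls the result toward the middle of the record.

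4. Keep the complete pulse, from before its rise through five to seven lifetimes of decay. The early light belongs to the tendon, and losing the tail would shorten the answer.

5. Calculate the first dye's centroid, ΣtI(t)/ΣI(t), where I(t) is the corrected signal at time t. Subtract its known lifetime to obtain the instrument delay, t₀. Repeat for every emission channel, because delays can differ.

6. Calculate τ = ΣtI(t)/ΣI(t) − t₀ for each tendon. Report this as an intensity-weighted mean, because tissue contains several emitters.

7. Treat the second dye as an unknown. Recovering its accepted lifetime checks the calibration independently.

8. Compare specimens before and after heating at the same detector voltage, because changing that voltage shifts the photomultiplier's delay.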